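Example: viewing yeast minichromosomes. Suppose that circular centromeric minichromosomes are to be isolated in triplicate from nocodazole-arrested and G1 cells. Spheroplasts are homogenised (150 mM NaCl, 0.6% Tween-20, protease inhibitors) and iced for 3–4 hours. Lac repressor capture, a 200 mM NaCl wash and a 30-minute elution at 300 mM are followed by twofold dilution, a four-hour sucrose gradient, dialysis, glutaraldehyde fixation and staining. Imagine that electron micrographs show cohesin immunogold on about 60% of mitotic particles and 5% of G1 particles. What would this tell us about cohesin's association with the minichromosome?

Fixation comes only at the end, so cohesin must stay on the minichromosomes unaided through many hours of handling and up to 300 mM NaCl. Could it have been stripped off along the way? Loosely bound protein might be, but stably loaded cohesin encircles DNA and withstands salt concentrations above those used here. A closed circular minichromosome also has no end for the ring to slide off, and cold conditions and protease inhibitors limit cleavage.

Any loss would, moreover, lower the labelling, so it cannot account for gold on 60% of mitotic particles. To create the difference between samples, the same procedure would have to remove abundant cohesin selectively from G1 particles. Little is expected there to begin with, because the Scc1 subunit is cleaved at anaphase and remains scarce until late G1.

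The result therefore shows that cohesin associates with the minichromosome in a cell-cycle-dependent way, and that the mitotic association is stable enough to survive purification. The roughly twelvefold difference fits cohesin loading around the time of replication and remaining bound while nocodazole holds cells before anaphase. The 5% in G1 probably represents background labelling or a few cells that escaped arrest. Since immunogold does not detect every complex, 60% is best read as an approximate lower bound on the fraction carrying cohesin. Most mitotic minichromosomes thus have cohesin stably bound, whereas G1 minichromosomes have little or none.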